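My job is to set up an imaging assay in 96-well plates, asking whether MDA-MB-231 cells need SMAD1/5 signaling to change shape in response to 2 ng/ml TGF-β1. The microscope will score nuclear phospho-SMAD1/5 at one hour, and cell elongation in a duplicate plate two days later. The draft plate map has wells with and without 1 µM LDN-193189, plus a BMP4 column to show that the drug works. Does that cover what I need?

Dark nuclei in the BMP4 column would reassure me too easily. In these cells, 1 µM LDN-193189 stops BMP4-induced SMAD1/5 phosphorylation but only dampens the TGF-β-induced signal. If the cells still elongated, leftover phospho-SMAD1/5 might be responsible, and I could dismiss a pathway they need.

Pairing the drug with 0.25 µM SB-431542, a TGFBR1 inhibitor, removes the detectable induced signal and leaves SMAD2 phosphorylation largely intact. I must keep that dose low, since 10 µM would take out both arms. I'll redraw the map with the pair as my SMAD1/5-off condition.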